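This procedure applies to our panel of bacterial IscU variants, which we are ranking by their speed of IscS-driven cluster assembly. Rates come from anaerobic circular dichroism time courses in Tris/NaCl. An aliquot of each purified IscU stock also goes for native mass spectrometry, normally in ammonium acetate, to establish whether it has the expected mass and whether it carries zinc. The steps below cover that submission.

1. Confirm that the aliquot is only being weighed. Acetate's inhibition matters when IscS must assemble clusters in the spray solution, which calls for ammonium formate and an optical benchmark. Here, all rates are measured in Tris/NaCl.

2. Desalt into ammonium acetate as usual, because it is volatile and this sample has no reaction to sustain.

3. Spray gently to preserve bound metal. Compare the mass with the predicted value, looking for about 63 Da extra from zinc.

4. File the spectrum with the kinetics. Those rates need no correction, since the reactions never encountered acetate.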